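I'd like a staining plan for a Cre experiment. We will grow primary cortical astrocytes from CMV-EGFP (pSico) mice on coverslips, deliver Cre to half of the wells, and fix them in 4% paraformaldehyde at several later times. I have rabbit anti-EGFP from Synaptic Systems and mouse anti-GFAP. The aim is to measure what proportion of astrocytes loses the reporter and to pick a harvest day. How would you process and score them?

Use ordinary immunofluorescence. Astrocytes from these mice stain poorly in fixed adult forebrain sections, where they need heating before the antibody goes on. Yours are cultured cells fixed in paraformaldehyde, and in that preparation routine staining shows EGFP well enough to follow its loss after Cre. You have no need for a heating step.

1. For each time point, prepare Cre-treated coverslips and matched coverslips without Cre. Include astrocytes from transgene-negative mice to define background.
2. Fix all groups in 4% paraformaldehyde for the same time, typically about 15 minutes at room temperature, and rinse in phosphate buffer.
3. Block and permeabilize with your usual culture protocol. An hour at room temperature in phosphate buffer with 10% horse serum and 0.1% Triton X-100 is a conventional choice.
4. Add rabbit anti-EGFP and mouse anti-GFAP in blocking buffer, starting at 1:1,000 each, and leave them overnight at 4°C.
5. Wash three times and apply spectrally separate fluorescent secondaries at 1:1,000 for one to two hours at room temperature, in the dark.
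6. Wash again, counterstain the nuclei and mount.
7. Set the exposure on the cells without Cre, avoiding saturation, and keep it for every group. Choose fields using the GFAP and nuclear channels so that EGFP brightness does not guide your sampling.
8. Set the positive threshold above the transgene-negative cells. For each coverslip, divide the number of GFAP-positive cells above that threshold by the total number of GFAP-positive cells.

Calculate the proportion that has lost the reporter as one minus the ratio of the positive fraction with Cre to the positive fraction without Cre, using coverslips from the same day. Existing EGFP takes time to disappear after recombination, so early samples will lag behind the genetic change. Stain the whole series by this routine method, and harvest on the earliest day at which the loss levels off.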